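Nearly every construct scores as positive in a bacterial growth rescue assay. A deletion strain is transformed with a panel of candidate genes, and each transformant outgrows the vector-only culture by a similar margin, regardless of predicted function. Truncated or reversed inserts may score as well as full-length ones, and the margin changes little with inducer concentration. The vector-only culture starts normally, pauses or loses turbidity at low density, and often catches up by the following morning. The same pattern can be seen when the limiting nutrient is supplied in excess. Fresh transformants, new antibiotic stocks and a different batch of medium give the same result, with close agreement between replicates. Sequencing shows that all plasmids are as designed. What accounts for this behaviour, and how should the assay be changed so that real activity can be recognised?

Most likely the empty vector is harming the cells, and any insert relieves this. Rescue by reversed inserts, and with excess nutrient, points to a sick control. The dip suggests lysis, possibly from an unnoticed host prophage provoked by the intact vector. The uninterrupted cloning site may instead encode a toxic peptide or stuffer product, or allow transcription that disturbs plasmid replication. Overnight recovery would reflect survivors regrowing or suppressors. Less likely, phage contaminates the vector preparation.

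1. Compare growth curves of the plasmid-free host, empty vector and a reversed insert in permissive medium, omitting antibiotic for the host. Read about every six minutes and plot linearly. A dip unique to the vector confirms that the control is at fault.
2. Spot tenfold dilutions of each culture's filtered supernatant, taken around the dip, on a sensitive strain, since a host is immune to its own prophage. Plaques even from the plasmid-free culture suggest a prophage, which genome sequencing can confirm. If only the vector culture yields plaques, try clean vector DNA. Without plaques, inspect the map for reading frames or promoters that cloning disrupts.
3. Replace the baseline with a cloning-site deletion, a similarly sized neutral insert or, better, an inactive version of a known complementing gene. Check that it grows like the plasmid-free host. Include the active gene as a positive control.
4. Retest three independent transformants at matched starting ODs, with limiting and excess nutrient and several inducer levels. Count only candidates that beat the new baseline specifically under limitation.

With a prophage, excising any FRT-flanked host resistance cassettes with FLP may reduce lysis, but this may be strain-specific, so recheck the curves. If different neutral inserts disagree, move to a lower-copy, tightly regulated backbone. Treat the existing positives as untested until rescored.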